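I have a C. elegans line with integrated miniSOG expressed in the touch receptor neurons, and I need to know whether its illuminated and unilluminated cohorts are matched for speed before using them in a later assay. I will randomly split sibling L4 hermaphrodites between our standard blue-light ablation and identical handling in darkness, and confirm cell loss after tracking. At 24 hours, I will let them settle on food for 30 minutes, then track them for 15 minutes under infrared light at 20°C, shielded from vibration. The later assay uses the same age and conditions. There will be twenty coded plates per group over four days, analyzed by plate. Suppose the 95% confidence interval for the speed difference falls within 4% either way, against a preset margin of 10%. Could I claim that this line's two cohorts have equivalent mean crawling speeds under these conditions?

The interval you describe would put the plausible difference well inside a margin chosen beforehand, which is positive evidence of equivalence. Its width should be trustworthy because you analyze plates, so worms on the same lawn are not counted as independent replicates. Randomly splitting siblings, coding the plates and repeating over four days leave little opportunity for allocation or scoring to manufacture a match.

Your illuminated worms receive blue light as well as losing neurons, and the light could have effects of its own. If you wanted to say that touch receptor neurons have no influence on speed, you would need to separate those effects. Your question, however, concerns the two cohorts as they will enter the later assay, with every consequence of their treatment included. The same reasoning covers any burden from the transgene, which both groups carry. An illuminated nontransgenic group would therefore add nothing to this claim, and confirming cell loss rules out a match caused simply by failed ablation.

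Could the tracking conditions conceal a difference? Worms move slowly on food, and shielding them from vibration removes a stimulus to which only the intact animals might respond normally. The cohorts could well separate after a plate tap or off food. But your later assay uses the same age and conditions, so this quiet baseline is the relevant one. Slow crawling does make tracking jitter more prominent, although jitter would have to supply most of the measured speed to shrink a true 10% difference to 4%. Thirty minutes of settling reduces the effect of transfer, and infrared illumination avoids both light avoidance and further miniSOG activation.

Yes, with that result you could confidently claim that this line's illuminated and unilluminated cohorts have equivalent mean crawling speeds, within your 10% margin, on food at 20°C and 24 hours after treatment. Give the interval alongside that statement and go on to the later assay without changing the design.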